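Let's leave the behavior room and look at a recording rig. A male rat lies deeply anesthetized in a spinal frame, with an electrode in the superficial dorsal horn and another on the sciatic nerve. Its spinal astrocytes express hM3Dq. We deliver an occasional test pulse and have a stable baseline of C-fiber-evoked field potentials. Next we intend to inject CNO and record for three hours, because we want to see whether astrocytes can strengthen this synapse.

Pair the CNO with Aβ stimulation. As the drug takes effect, stimulate the sciatic nerve at 50 Hz with 0.1 ms pulses for five minutes, at an intensity you have shown recruits only Aβ fibers in your preparation.

Why? An awake rat supplies that input by walking and touching things, and it appears to decide which way the synapse goes. Our rat supplies almost none. Give CNO alone and you should expect hours of depression, from which you might wrongly conclude that these astrocytes only inhibit. Add the input and you should expect potentiation under the same anesthetic. This is also the likely reason that a rat dosed while asleep can wake without hypersensitivity.

So run paired treatment, CNO alone, stimulation alone, and paired treatment in control-vector rats. Express each response as a percentage of its own baseline, and confirm that stimulation alone does nothing. The evidence is still thin, and the depression may not hold in females, so let those groups test the idea on your own rig.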